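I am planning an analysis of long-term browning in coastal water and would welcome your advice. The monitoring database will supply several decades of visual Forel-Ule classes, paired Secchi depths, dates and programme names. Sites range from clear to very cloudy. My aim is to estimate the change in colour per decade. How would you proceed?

Establish whether the brown half of the scale appears throughout before estimating anything. Historical series can lack classes 12-21 for years even in turbid water, while still passing range checks. How widespread this is remains unknown.

1. Discard entries outside 1-21.
2. For every programme and year, tally samples with Secchi depths no greater than 2 m, and the number of these at class 12 or higher. This tally decides the rest.
3. Where high classes run throughout, fit normally. Where turbid samples are scarce, the tally says little.
4. Where many turbid samples yield almost no high classes for years, locate the start of their consistent appearance and seek equipment records. Infrequent use of the Ule set and truly greener water are both possible, and the counts cannot separate them.

If the paperwork leaves the sets in doubt, the change across that boundary is unresolved. Dropping the period could also drop real change, so publish two rates per decade, one including all the suspect years and one omitting them.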